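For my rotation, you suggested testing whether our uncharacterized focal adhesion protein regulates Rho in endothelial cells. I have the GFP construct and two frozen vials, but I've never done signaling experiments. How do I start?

Start by imaging whether the protein changes stress fibers and adhesions, which gives a cheap first indication of Rho activity.

1. Thaw one vial, keep the other in reserve, and freeze early-passage stocks. For primary cells, stay below about passage 6.
2. Transfect your construct alongside GFP alone. Electroporation usually beats lipid reagents in endothelium, and lentivirus is the fallback.
3. Plate on glass coated with 10 µg/mL fibronectin, aiming for 50 to 70% confluence the next day.
4. Reduce serum to 0.5 to 1% for 2 to 4 hours, since overnight starvation can kill these cells. Compare untreated cells with thrombin (1 U/mL, 5 minutes) as your positive control.
5. Fix in 4% paraformaldehyde for 10 minutes, permeabilize with 0.1% Triton X-100, and stain with phalloidin and antibodies to paxillin or phospho-myosin light chain.
6. Score about 30 modestly expressing cells per condition, blinded and at fixed exposure, in three experiments. Very bright cells often mislead.

More stress fibers at rest suggest activation, while fewer fibers or a weaker thrombin response suggest inhibition. Confirm either by following the thrombin response with the Rho sensor dTomato-2xrGBD, using total internal reflection fluorescence (TIRF) microscopy to isolate the basal membrane. A RhoA G-LISA about 1 minute after thrombin is simpler if at least about 70% of cells express, but a flat result is inconclusive, because an adhesion protein might change basal Rho without shifting the total. If nothing changes, try two independent siRNAs before dropping the idea.

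This week, practice the thrombin treatment and staining on untransfected cells, and bring me the images.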